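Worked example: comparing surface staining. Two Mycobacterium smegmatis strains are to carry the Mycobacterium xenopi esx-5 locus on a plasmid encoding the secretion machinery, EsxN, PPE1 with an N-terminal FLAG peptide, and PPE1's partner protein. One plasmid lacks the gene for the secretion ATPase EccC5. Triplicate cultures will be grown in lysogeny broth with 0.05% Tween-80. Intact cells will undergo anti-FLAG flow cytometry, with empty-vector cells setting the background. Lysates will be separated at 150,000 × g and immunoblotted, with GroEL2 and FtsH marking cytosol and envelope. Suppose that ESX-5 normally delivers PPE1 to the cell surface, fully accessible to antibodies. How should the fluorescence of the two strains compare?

Antibodies cannot cross the intact mycobacterial envelope, so staining reports only exposed FLAG. Could the tag itself disable secretion? It would have to disrupt partner binding or recognition by the machinery. These depend on the PE–PPE helical bundle and the partner's C-terminal secretion motif, which eight residues added to PPE1's end will probably leave intact. Both strains also carry the same tag, so their difference reflects EccC5.

Without that ATPase, export stops and PPE1 stays out of the antibody's reach, even if some pellets with the envelope. The strain with complete ESX-5 should therefore fluoresce clearly above background, while the strain lacking EccC5 should resemble the empty-vector cells.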